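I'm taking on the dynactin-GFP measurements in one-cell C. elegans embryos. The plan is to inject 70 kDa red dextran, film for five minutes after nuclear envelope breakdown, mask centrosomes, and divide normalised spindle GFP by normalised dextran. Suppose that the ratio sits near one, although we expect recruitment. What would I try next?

A flat ratio says only that sample and control agree, and they also agree when the control produces the effect by itself. In optogenetic maze tests, light alone can reduce control mice to chance, possibly through distraction, hiding any deficit in the experimental animals. If my tracer rises alongside dynactin, I could likewise write off real recruitment.

Dextran does accumulate in the spindle region of these embryos, for unknown reasons. Another size is unlikely to help, since different sizes accumulate almost together. Polyethylene glycol (PEG) doesn't accumulate, so I'd change polymer. After plotting the two channels separately, I'd inject nonreactive rhodamine-PEG, with 20–40 kDa as a first guess, and wait at least three hours. If its own spindle-to-cytoplasm ratio starts low and settles near one, I'd repeat the dynactin measurement against it.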